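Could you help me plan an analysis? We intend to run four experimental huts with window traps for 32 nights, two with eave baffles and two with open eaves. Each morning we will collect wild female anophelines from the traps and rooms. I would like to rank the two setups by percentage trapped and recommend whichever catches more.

A percentage trapped rises whenever the room count falls, even if the trap gains nothing. Baffles can add roughly 20 percentage points with no detectable increase in catch. That pattern is known for double 3D-Screen traps at one Tanzanian site, and results differ between labs, so test it in your huts.

Run both setups concurrently, rotating treatments and sleepers. For each species and hut-night, list trap count T, room count R, their total and T/(T+R). Estimate baffled-to-open ratios for the counts, with confidence intervals, adjusting for hut, sleeper and date. Base your ranking on the trap ratio.

Is this sure to settle the matter? No. It will show which count moves your percentage, but sparse catches may leave a wide interval, and explaining the change requires measuring entry and exit.

An interval wholly below one means less capture. One that spans one means no demonstrated gain, and an unresolved comparison if it also covers a worthwhile gain. Recommend baffles for extra capture only if the whole interval exceeds one.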